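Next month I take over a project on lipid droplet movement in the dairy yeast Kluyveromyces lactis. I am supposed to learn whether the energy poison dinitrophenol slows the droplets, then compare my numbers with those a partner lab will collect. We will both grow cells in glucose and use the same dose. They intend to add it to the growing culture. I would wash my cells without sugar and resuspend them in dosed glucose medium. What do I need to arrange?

I need us to agree on delivery as well as dose. In glucose-grown budding yeast, Saccharomyces cerevisiae, directly added 0.02% sodium azide slows the GFA1 messenger RNA particle and POA1 chromosome locus about twice as much as azide given after a sugar-free wash. I can't assume that for another poison, species and particle. If something similar happens, though, our labs could disagree through handling alone.

Should either lab need to keep its own procedure, I will first split one log-phase culture between both, each with its own poison-free control, matching cell density and medium pH. After 30 minutes I will image every 0.5 seconds for a minute. Slowing is 1 − K(treated)/K(control), with K the effective diffusion coefficient. Agreement would let us use either procedure under those conditions, while disagreement would mean keeping to one.

I won't call the motion ATP-driven from slowing alone. I would want ATP, internal pH and cell volume measurements before assigning a cause.

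Matching our handling costs nothing, so I will adopt their direct addition, run matched controls and record every step.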